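Does a clear liver mean that a cholesterol-fed zebrafish larva is unaffected? Not necessarily, because the darkening that signals fat becomes consistent only after about 48 hours without food, possibly through fat redistribution. More generally, a susceptibility may go unseen until the system is challenged.

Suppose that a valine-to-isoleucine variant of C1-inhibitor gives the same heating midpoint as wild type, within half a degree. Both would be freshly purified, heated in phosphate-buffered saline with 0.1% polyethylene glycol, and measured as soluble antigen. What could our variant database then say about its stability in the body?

An unchallenged sample is again supporting a general verdict, which risks overlooking a conditional fault. The variant in buffer resembles the fed larva: so little polyethylene glycol supplies none of the crowding found in cells. An entry of "stable" could be false.

Record only "matches wild type in dilute buffer". Limited evidence shows that such a variant can be less stable in Ficoll, probably through crowding. Complete the entry as follows.

1. Mix each protein at 1 mg/ml with three volumes of 40% Ficoll or buffer.
2. Heat triplicates for two hours across 37–70°C, holding matched controls at 4°C.
3. Chill, spin at 10,000 × g for 20 minutes, and assay supernatants by ELISA.
4. Report the midpoint difference between proteins in both media.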